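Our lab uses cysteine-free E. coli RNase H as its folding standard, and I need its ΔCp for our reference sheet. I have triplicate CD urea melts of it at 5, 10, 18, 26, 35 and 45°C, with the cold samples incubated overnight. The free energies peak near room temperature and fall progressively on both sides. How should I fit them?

An arch like yours arises because a positive ΔCp makes stability decline on both heating and cooling. Cold points mislead when apparent ΔG levels out instead, as in wild-type RNase H below 15°C, where a cysteine-dependent plateau drags the estimate down. Your construct has no cysteine, and its cold values keep falling.

Use all six temperatures, converted to kelvin, and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] for ΔHs, Ts and ΔCp. Check residuals and bootstrap the triplicates normally. Your coldest melts are valuable for fixing the curvature.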